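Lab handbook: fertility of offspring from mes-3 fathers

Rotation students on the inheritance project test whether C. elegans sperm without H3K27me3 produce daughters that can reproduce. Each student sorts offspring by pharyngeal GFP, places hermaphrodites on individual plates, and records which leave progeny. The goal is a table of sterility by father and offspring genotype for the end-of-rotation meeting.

1. Take both parents from mes-3(bn35)/hT2-GFP; fem-2(b245ts), kept at 15 °C. Do not borrow fog-2 females, because the sterility reportedly requires both mes-3/+ and fem-2(ts) in the mother.
2. Transfer L4 hermaphrodites to 24 °C a generation early. Use their GFP-positive, feminized daughters after confirming that they cannot self, since self-progeny would distort the counts.
3. Grow fathers at 15 °C. GFP-negative males provide unmarked sperm, and heterozygous brothers provide the marked control.
4. Mate and rear at 15 °C, because this is known to work and warmth may not help.
5. Compare fathers within each offspring genotype in at least three independent experiments. Expect unmarked sperm to sterilize most heterozygotes too, as zygotic MES-3 protects only modestly.
6. Run this cross beside any variant, because fertile offspring may reflect lost sensitization. The background requirement lacks comparative data, so test feminizing mutation and rearing temperature separately, with maternal temperature history unchanged.
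7. Put maternal genotype and temperatures on your table, because it describes only that background.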